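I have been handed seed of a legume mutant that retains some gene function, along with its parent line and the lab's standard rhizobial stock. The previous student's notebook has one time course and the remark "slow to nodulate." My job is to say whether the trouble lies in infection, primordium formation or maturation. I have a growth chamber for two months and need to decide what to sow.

My first impulse is to repeat the time course with more plants, but that would describe the same partnership again. A mediocre strain can make a weak allele stumble early and hide what the gene does later. The parent might nodulate punctually regardless, so it cannot reassure me.

Above all, then, I need a second, highly compatible strain. If this were Medicago A17 with Sinorhizobium meliloti 1021, I would add S. medicae WSM419. If nobody knows what suits our host, I will first rank candidates by the parent's shoot dry weight under low nitrogen, which means booking more chamber time.

I will inoculate mutant and parent with each strain on the same day at the same density. I will add a null if we have one, though it may fail with any partner.

Around day 3, I will score curling and infection threads with GUS-marked bacteria, since timely primordia do not guarantee normal threads. Near days 4, 10 and 18, adjusted to the parent's pace, I will tally primordia, white nodules and pink nodules separately. I need the mutant-parent gap within each strain, followed by a test of whether that gap changes between strains.

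I must sow extras for later harvests. At three weeks I will measure acetylene reduction in nanomoles of ethylene per milligram of nodule per hour, noting the pink fraction too, because a few good nodules can coexist with many failures. At four weeks I will section pink nodules from the compatible strain, looking for scarce uninfected cells, disordered symbiosomes and excess starch. At eight weeks I will dry and weigh shoots.

Defects common to both strains I can credit to the allele under my conditions. Those that shift I will call strain-dependent. If I end up with one strain, I will name it, mention any known poor compatibility and leave the stage open. The evidence behind this precaution is slim and the mechanism unknown, so my own comparison must tell me how much it matters here.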